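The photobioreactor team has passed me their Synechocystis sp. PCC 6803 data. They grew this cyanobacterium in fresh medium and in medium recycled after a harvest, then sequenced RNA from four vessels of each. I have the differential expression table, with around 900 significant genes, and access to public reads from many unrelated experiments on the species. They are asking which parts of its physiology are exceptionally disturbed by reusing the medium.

Most people would sort by log2 fold change (LFC) and run enrichment, and I nearly did. But some genes leap at almost any disturbance, while others barely budge. My list would favor the former even if recycling pushed the latter far beyond their normal range. Wald statistics account for replicate scatter without modeling that range. I need to measure this transcriptional plasticity (TP) and take it out.

Everything depends on the reference data. I will aim for roughly 600 to 900 Synechocystis samples spanning many conditions. If I cannot build a diverse set, I will leave the fold changes alone.

Preparation means excluding genes below 150 bp, applying trimmed mean of M-values normalization, and converting to reads per kilobase per million (RPKM). I will drop genes silent in over 1% of samples or in the bottom 1% for Shannon diversity, plus samples with over 5% of genes silent.

Next I need every gene's mean and standard deviation of log2(RPKM + 1). I will fit standard deviation on mean by LOESS (span 0.7, degree 1), then add the average fitted value to each residual to get TP.

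Back in the team's table, I will keep genes with TP values and adjusted P < 0.05. Provided TP and |LFC| have a positive Spearman correlation, I will fit log10|LFC| on log10(TP) separately for rising and falling genes (LOESS, span 0.5, degree 1). Each gene scores sign(LFC) × (10^e + 10^m), with e its residual and m its direction's mean fitted value. If absolute scores still track TP, I will revisit the span. Known regulons should also look more uniform.

Finally, I will run preranked enrichment on descending scores and on the same genes' raw LFC, marking pathways gained, lost, or consistent at adjusted P < 0.1. A lost pathway may simply be responding as its plasticity predicts. Support for these pathway calls is thin across species, so I will include the Wald ranking and request independent assays of gained hits.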